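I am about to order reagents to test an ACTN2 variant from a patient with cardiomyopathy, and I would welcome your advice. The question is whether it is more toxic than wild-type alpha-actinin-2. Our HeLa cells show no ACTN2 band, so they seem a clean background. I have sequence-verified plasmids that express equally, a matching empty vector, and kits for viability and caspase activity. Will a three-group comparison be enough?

Plan for six groups. HeLa cells make the paralogs ACTN1 and ACTN4, and extra wild-type actinin might overload them, leaving a harmful variant looking no worse. Precedent for this is sparse, so let your first experiment test it.

1. Blot for both paralogs, including cardiomyocytes if available, and target those plentiful in HeLa.
2. Pair each of your three plasmids with control siRNA and with paralog siRNA.
3. Seed near 70% confluence and deliver 7.5 nM siRNA with RNAiMAX the following day. Adjust the dose so that vector cells stay healthy.
4. Add 1 µg/mL plasmid with Lipofectamine 2000 after 24 hours, incubate overnight, and let the cells recover for 24 hours.
5. Run both kits, and blot duplicate wells for depletion and equal expression.
6. Normalize to vector within each siRNA, then test the construct-by-siRNA interaction across separate experiments. Verify with a second siRNA.

Toxicity that survives knockdown only with the variant suggests a toxic gain of function. If both stay toxic, examine knockdown and titrate expression. Finally, compare patient-derived and corrected cardiomyocytes, and try rescue by lowering the variant.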